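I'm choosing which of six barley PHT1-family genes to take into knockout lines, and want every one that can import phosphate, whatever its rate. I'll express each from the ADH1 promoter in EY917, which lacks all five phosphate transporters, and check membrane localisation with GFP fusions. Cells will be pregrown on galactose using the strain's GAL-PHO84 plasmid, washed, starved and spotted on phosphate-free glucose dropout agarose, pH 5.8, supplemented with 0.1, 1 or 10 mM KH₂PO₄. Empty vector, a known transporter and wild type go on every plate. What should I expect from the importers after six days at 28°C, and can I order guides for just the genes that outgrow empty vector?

On glucose, GAL-PHO84 is repressed, so continued growth of EY917 depends on the barley protein. Residual Pho84 and stored polyphosphate may support a few divisions, but washing and starvation reduce that carryover, and the empty vector shows what remains. Agarose limits contaminating phosphate, pH 5.8 suits proton-coupled transport, and the known transporter and wild type will expose a faulty plate. Reproducible growth above empty vector is therefore good evidence of import.

The reverse inference treats all importers as one class, although PHT1 proteins differ in affinity, turnover and how well they function in yeast. The hundredfold phosphate range accommodates much of the variation in affinity, but raising the concentration cannot rescue a transporter whose maximum rate is too low. A visible spot requires enough phosphate to build many generations of cells. A protein could import genuinely, fall short of that demand, and look like empty vector on day six. At 10 mM, any background uptake could further obscure a small contribution.

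The shared ADH1 promoter does not remove these differences, because it does not equalise the amount of active protein. GFP can reveal poor expression or retention in the endoplasmic reticulum, but fluorescence at the cell surface says nothing about flux. A plant transporter may also depend on lipids, partners or regulation that yeast does not supply.

Efficient importers should thus give clear growth, perhaps even at 0.1 mM, while lower-affinity ones may grow only at 1 or 10 mM. Slow or poorly functioning ones may show no advantage anywhere. Since the aim includes every importer regardless of rate, selecting on growth risks discarding genes that meet the criterion. Radiophosphate uptake would be more sensitive, but even a negative result there would leave activity in barley unresolved, and with only six candidates it would save few guides.

Order guides for all six genes. Use the plates as designed to decide which knockouts to make first, and record those that fail to outgrow empty vector as unresolved.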